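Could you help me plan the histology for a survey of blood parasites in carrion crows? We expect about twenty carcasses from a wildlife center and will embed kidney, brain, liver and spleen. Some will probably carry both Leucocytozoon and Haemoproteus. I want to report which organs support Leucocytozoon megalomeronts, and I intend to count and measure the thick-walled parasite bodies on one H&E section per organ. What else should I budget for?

Budget for spare serial sections, an actin stain and genus probes. Spend them on structures with no visible central body, which is the enlarged host cell nucleus. It is tempting to assume that the knife missed it, but a blood vessel filled with apparent meronts can closely resemble a megalomeront. Counting those could put the wrong organs on your list.

This look-alike is known for lineage lSTAL5 in tawny owls, from very few birds. Its vascular identity depends chiefly on appearance in brain and on actin staining of just one cluster in kidney. Whether crows develop it is an open question, so examine their walls too.

First, settle the genus in mixed infections. Haemoproteus megalomeronts also have thick walls and lack a central body. Hybridize separate sections with genus-specific probes, and accept the result when positive controls label and the structure reacts with only one. Probes will not tell you the stage.

Second, stain the section next to your H&E for smooth muscle actin. Retrieve in pH 6.0 citrate at 97 °C for 20 minutes and apply clone 1A4 at 1:500. Normal crow vessels in that section must label. Assess the structure's own wall and the layers circling it, without crediting a capillary alongside.

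Third, inspect the H&E for flat to cuboidal lining cells, which may hold tiny parasites, and for luminal erythrocytes and branches. Look for agreement with the stain. A ruptured megalomeront may contain blood, and we don't yet know how genuine megalomeronts stain for actin.

Fourth, follow the structure through further levels, looking for a central body.

Count a megalomeront wherever you find that body within one enlarged host cell. Where a Leucocytozoon structure lacks it, has actin-positive cells in or encircling the wall, and shows a lining, blood or branches, record an intravascular cluster consistent with meronts. Describe all others as stage undetermined, and build your organ list from the confirmed megalomeronts.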